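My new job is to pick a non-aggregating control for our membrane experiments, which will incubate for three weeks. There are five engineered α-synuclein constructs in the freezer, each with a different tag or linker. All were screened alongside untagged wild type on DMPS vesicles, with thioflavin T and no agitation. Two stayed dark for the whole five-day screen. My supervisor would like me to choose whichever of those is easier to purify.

I should follow both candidates for the full 600 h before calling either a negative control. That exceeds the 400 h minimum for slow variants and covers our three-week incubation. Five dark days tell me only that they start slowly. On DMPS, a variant can show almost nothing for around 200 h and eventually give 50 or more times the wild-type fluorescence. My control could become our brightest sample.

I need a nonbinding plate, a foil seal, 0.01% sodium azide and a reading every 20 minutes. Wild type goes alongside, with its plateau set below a hundredth of the detector range. Otherwise, a clipped trace could pass for a finished reaction.

I also want evidence independent of the dye, since structure can shift while the trace stays level. Extra wells will supply circular dichroism at the start, then spectra and micrographs at 200, 400 and 600 h. A stronger β-sheet signal near 218 nm with visible fibrils disqualifies a construct.

Whether tags cause such delays is an open question for this pilot. If a candidate stays clear, I'll write "aggregation not detected by 600 h."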